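Dear Mira,

Anyone studying cholesterol export would suppose that a transporter important with human serum matters equally with mouse serum. For ABCA1, that exaggerates its contribution severalfold, perhaps because mouse serum offers fewer suitable particles to receive the cholesterol.

Plastics analysts stumble similarly when they infer poly(lactic acid)'s crystal form from its crystallisation temperature. A plasticiser can shift that relationship, so the pure polymer's rule picks the wrong form and inflates the calculated crystallinity. Both expectations ignore a change in composition.

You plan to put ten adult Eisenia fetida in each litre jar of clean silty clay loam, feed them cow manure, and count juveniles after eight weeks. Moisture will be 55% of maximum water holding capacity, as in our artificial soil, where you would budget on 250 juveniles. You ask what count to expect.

Your recipe, too, is changing materials, and forecasts made that way lean toward the original. Artificial soil is your pure polymer, and percentage your temperature rule. The loam keeps much of its water locked in tiny pores, so you will probably get fewer young, possibly far fewer. You could wrongly judge it poor habitat.

What must stay constant is suction. Artificial soil gives about −40 hPa at 55%, whereas your loam may reach −1,600 hPa even at 60%. Start near 75%, let it settle for two days, and adjust to −40 hPa by tensiometer. Your usual count then becomes plausible, although the evidence covers few soils.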